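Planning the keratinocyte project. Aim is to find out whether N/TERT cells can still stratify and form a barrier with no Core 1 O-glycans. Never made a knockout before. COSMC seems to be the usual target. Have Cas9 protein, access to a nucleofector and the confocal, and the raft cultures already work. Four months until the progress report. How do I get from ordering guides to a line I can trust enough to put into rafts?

I'd knock out the Core 1 synthase itself, C1GALT1, with Cas9 RNPs and take three independent clones into rafts. Knocking out its chaperone COSMC (C1GALT1C1) can leave a little Core 1 in human cells, apparently because COSMC2 acts as a weak backup. That may not happen in N/TERTs, but if your rafts looked normal, you'd be left wondering whether residual Core 1 was enough. C1GALT1 is autosomal, so you need to disrupt every allele.

In the first two weeks, order three chemically modified synthetic sgRNAs against the early coding region, genotyping primers, VVA, PNA and sialidase. Nucleofect each guide separately into low-passage cells, starting with about 40 pmol Cas9 and 100 pmol guide per 200,000 cells in 20 microlitres, using the human keratinocyte programme. Carry a non-targeting control through everything.

About a week later, Sanger sequence the pools, estimate editing with ICE or TIDE, and stain with VVA by flow to detect the exposed Tn. Freeze the best two pools, then seed three or four 96-well plates from each at 0.5 cells per well. Cloning is the likeliest bottleneck, so use half conditioned medium, keep calcium low, and passage before colonies get crowded, since crowding triggers differentiation.

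By weeks seven to nine, you should be choosing clones. Keep those with clean frameshifts in every allele, uniform VVA staining and no PNA staining after sialidase. That treatment matters because sialylated Core 1 also looks PNA-negative. Judge PNA by flow against no-lectin and galactose-competition controls, since bright VVA can't show that the loss is complete. Check growth, morphology and mycoplasma, and freeze early stocks.

Start rafts around week ten, with knockouts representing both guides, two or three control clones and the parental line. Keratinocyte clones vary in how well they stratify, so trust only a phenotype shared across guides. Assess H&E, keratin 10 and loricrin or filaggrin, and test the barrier by Lucifer yellow penetration. That leaves time for one repeat. Re-expressing C1GALT1 is the strongest confirmation, but can follow the report.

If cloning stalls, use sorted VVA-positive pools, which also average out clonal quirks. I'd put those into a pilot raft around week five anyway, so you have data early.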